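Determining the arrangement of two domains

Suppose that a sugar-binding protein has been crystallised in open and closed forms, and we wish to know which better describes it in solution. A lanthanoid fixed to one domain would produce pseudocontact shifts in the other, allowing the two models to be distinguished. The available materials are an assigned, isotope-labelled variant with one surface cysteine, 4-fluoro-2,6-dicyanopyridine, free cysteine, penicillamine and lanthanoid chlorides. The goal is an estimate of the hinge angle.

The angle can be trusted only if the metal occupies a well-defined site, which requires an aminothiol to condense with both nitriles of the tag. **Rapid, complete condensation needs both salt and concentrated aminothiol.** Analogy with other cyanopyridines is misleading. At 10 mM cysteine, expect essentially no overnight reaction without salt, and a half-built site with it. Aminothiols lacking a charged carboxylate react more readily and are also poor guides.

1. Reduce the protein and remove the reductant. Treat 50 µM protein with 250 µM 4-fluoro-2,6-dicyanopyridine overnight at pH 7.5 and 25 °C. The cysteine must be highly exposed. A selenocysteine site needs only ten minutes and tolerates 1 mM DTT.
2. Remove surplus reagent by exchange into 50 mM Tris-HCl, pH 7.5, with 300 mM NaCl.
3. Prepare final concentrations of 50 µM protein, **0.5 M cysteine or penicillamine, 300 mM NaCl**, 50 mM Tris-HCl and 10 mM TCEP, which prevents cystine precipitation. Adjust to pH 7.5 and hold at 25 °C for 30 minutes.
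4. Measure the intact mass. Attachment contributes 127 Da, and each of the two condensations contributes 104 Da for cysteine or 132 Da for penicillamine. If the mass falls short, examine salt and aminothiol concentrations before suspecting oxidation or waiting longer.
5. Transfer only fully converted protein into low-salt NMR buffer. Increase its extinction coefficient at 280 nm by 6850 M⁻¹ cm⁻¹ per cysteine-derived tag, or 5400 per penicillamine-derived tag, to avoid overestimating concentration.
6. Add about 0.6 lanthanoid ions per tag, as much more risks broadening and precipitation.

Measure shifts against a diamagnetic reference, fit the tensor to the tagged domain, and use it to position the other. Changing the aminothiol or its chirality provides additional tensors, although β-cysteine is unsuitable.

Salt may screen charge repulsion, but that explanation is untested and the evidence for the effect is qualitative and narrow. For delicate proteins, follow conversion over time at several salt and aminothiol concentrations.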